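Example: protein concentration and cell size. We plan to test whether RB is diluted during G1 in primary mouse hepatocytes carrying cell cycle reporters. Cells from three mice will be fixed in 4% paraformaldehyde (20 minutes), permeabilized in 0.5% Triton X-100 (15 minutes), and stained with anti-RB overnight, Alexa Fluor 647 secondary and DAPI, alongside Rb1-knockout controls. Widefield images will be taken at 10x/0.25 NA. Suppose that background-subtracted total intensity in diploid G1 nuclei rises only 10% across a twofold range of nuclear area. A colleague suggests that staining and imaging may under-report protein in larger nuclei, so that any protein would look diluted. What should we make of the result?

Let's first work out how big the artefact would need to be. Doubling nuclear area means roughly two to 2.8 times the volume, depending on whether nuclei spread or grow in all directions. If concentration were constant, total signal should rise by that much. To get only 10%, we would have to detect each RB molecule roughly 40 to 55% as efficiently in the large nuclei as in the small ones.

Could the chemistry do that? Paraformaldehyde can mask epitopes, but we have no reason to expect much more masking in larger diploid nuclei, whose chromatin is, if anything, less crowded. Triton can extract loosely bound RB, especially the phosphorylated form, but we have crosslinked for 20 minutes first, which should retain most of it. After that permeabilization, an overnight incubation gives antibody ample time to cross a few micrometres, and the radius differs by only about 1.4-fold. All nuclei share the same antibody bath, so depletion would not single out the large ones. DAPI is spectrally far from Alexa Fluor 647, and the knockout tells us whether nonspecific staining or hepatocyte autofluorescence contributes a size-dependent background.

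Could the optics do it? At 10x and 0.25 NA, our depth of field is roughly 10 µm, comparable to the thickness of a nucleus. Widefield imaging also collects mildly defocused light, so integrated intensity is a good measure of the whole nuclear content. Blur across the mask edge tends to cost small nuclei proportionally more, which works against the proposed artefact.

So we should read this as real dilution. RB amount is nearly constant across diploid G1 nuclei, and its concentration is roughly 45 to 60% lower in the largest ones, as expected if G1 growth dilutes it. Staining a nuclear protein known to scale with size would answer our colleague directly, but nothing in this protocol makes a twofold size bias likely.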